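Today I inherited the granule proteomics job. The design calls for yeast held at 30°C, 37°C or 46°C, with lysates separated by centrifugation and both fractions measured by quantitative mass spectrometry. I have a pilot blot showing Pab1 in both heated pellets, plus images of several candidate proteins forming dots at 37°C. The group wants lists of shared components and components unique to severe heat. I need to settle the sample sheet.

What would put a protein on the severe-only list? It might assemble only at 46°C, or it might also assemble at 37°C and let go during extraction. The spectrometer cannot separate those cases, because the loss precedes measurement. The pilot doesn't settle it either, as Pab1 can hold on when other proteins don't.

So I need native and crosslinked halves of every culture. Straight after stress, the latter will get 1% formaldehyde, an hour on ice, a 0.1 M glycine quench and a wash. Only then will I lyse them, clear at 2,000 × g and pellet at 10,000 × g, each for 10 minutes at 4°C. I'll agree on crosslink reversal with the facility before digestion.

I'll compare each protein's pellet-to-supernatant ratio with its 30°C value from the same preparation. Anything with dots and enrichment only after fixing goes on a third list, for probably labile associations.

I shouldn't assume this works across a proteome, given how narrow the evidence is. Before booking instrument time, I'll blot a few imaged candidates and confirm that fixation leaves Pyk1 soluble.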